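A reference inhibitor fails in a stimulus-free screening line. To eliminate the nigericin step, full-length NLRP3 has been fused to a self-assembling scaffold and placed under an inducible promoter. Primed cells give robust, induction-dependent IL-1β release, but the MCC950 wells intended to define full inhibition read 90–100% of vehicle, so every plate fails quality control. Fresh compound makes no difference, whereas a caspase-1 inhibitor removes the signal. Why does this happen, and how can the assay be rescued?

MCC950 holds the NACHT domain closed, and forced clustering probably loosens that conformation so the drug binds poorly. Signalling can still require the NACHT domain, which an inactive Walker A mutant fusion would confirm.

To rescue the plates, define full inhibition with the caspase-1 inhibitor (for example, 20 µM VX-765), check it against uninduced wells and require a Z′ above 0.5. For an NLRP3 reference that binds differently, titrate oridonin (0.5 to 2.5 µM) or CY-09 (1.5 to 6 µM), added 30 minutes before priming and induction. An inducer titration with and without MCC950 will show whether lower expression restores sensitivity.

If it doesn't, this line will probably miss MCC950-like compounds. For those, switch to an inducible, MCC950-sensitive mutant such as human R260W, or return to nigericin. Either way, counterscreen hits for viability, TNF release and construct expression, since blocking priming or induction also lowers IL-1β.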